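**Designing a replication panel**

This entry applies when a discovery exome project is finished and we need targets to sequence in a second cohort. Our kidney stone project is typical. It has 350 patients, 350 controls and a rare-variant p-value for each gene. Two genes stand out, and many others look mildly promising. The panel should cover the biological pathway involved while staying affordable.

A hurried panel either omits real genes by demanding significance or wastes probes on chance clusters from the top 50 or 100. Use HotNet2 to filter a short ranking by connectivity.

1. Sort all m p-values upward and calculate q(i) = min[m × p(j)/j] over j ≥ i. Avoid local false discovery rate inflections, which give erratic cutoffs.
2. Select network genes with q < 0.5, because weak tests leave causal genes short of significance.
3. **If fewer than 20 qualify, as is usual, select the network's 20 best-ranked genes.** Shorter lists sacrifice power and may not run.
4. Set their heat to −log p and all other heat to zero. Diffusion will seldom recover anything omitted.
5. Record results at all four δ thresholds, since none is known to be best.
6. Prioritize recurring genes after inspecting their variants, and add strong isolated hits, which HotNet2 overlooks.

This rule rests on simulations. Check it by rerunning the entire procedure with permuted diagnoses before buying probes.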